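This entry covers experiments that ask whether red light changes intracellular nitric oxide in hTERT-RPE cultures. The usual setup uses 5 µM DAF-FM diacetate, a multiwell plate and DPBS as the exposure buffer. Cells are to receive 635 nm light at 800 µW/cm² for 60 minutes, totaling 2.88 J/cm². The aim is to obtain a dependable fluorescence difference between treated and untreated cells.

1. **Add 8 mM sodium pyruvate to the exposure buffer by default.** This choice matters most, because fuel determines the direction of the result. Expect an immediate increase of roughly 15% with pyruvate, no detectable change in plain DPBS, and a decrease of roughly 20% an hour after exposure with 8 mM succinate. The mechanism has not been pinned down.

2. **Test buffers together before committing.** Put pyruvate, no substrate and your intended fuel on one plate. Glucose, complete medium and other pyruvate concentrations cannot be assumed to be equivalent, and this plate lets you check them.

3. **Give every buffer exposed and foil-covered replicates.** Unexposed cells are about a third as bright without substrate as with pyruvate, and about a sixth as bright with succinate. A control borrowed from another buffer would swamp the light effect.

4. **Include cell-free wells with free DAF-FM in each buffer, both exposed and covered.** These reveal shifts that do not need cells. The diacetate is unsuitable here because cellular esterases must first make it responsive.

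5. **Read immediately after exposure and again one hour later.** These times catch both the pyruvate increase and the succinate decrease.

6. **Inspect raw fluorescence alongside percent change.** Calculate 100 × (exposed − covered)/covered within each buffer. Covered replicates should agree closely, and the raw effect should stand outside their scatter, because a weak baseline makes a minor shift look impressive.

7. **Follow up doubtful results.** If no buffer gives an increase, check dye loading and light dose. Use an independent nitric oxide assay if cell-free wells shift similarly or your conclusion requires the signal to be nitric oxide. The succinate decrease, in particular, may reflect something else.

8. **Choose the working buffer.** Keep your intended fuel if it gives an increase that requires cells. If only pyruvate does, use pyruvate.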